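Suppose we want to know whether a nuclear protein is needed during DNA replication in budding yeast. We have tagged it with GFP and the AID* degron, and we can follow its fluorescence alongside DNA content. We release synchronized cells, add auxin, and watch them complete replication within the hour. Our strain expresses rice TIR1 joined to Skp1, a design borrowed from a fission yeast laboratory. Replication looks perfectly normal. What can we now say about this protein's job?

We can say very little, because the protein may still be there. You would expect attached Skp1 to speed ligase assembly, yet in S. cerevisiae it can slow degradation. Think of two hours for nuclear clearance, against roughly twenty minutes with plain TIR1. So repeat the experiment with moderately expressed plain TIR1, and confirm that fluorescence is gone before replication starts. You may sacrifice about a third of the starting protein, which the fusion preserves, so check that untreated cells replicate normally. The evidence comes from a few reporters, so time your own protein.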